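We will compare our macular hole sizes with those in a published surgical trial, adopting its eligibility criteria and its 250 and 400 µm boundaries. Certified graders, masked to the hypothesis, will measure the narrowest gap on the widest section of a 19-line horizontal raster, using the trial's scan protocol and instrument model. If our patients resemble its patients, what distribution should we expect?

Graders might be suspected of nudging values towards the published ones, but yours do not know the hypothesis. More interesting is the fixed scan direction, since slicing an oval at an arbitrary angle usually misses its longest span. A hole's minimum linear diameter is its waist in the widest meridian, which is usually not horizontal. Such rasters read about 50 µm low and place some borderline holes a group too small.

That shortfall distorts a comparison only when the two sides carry it unequally. The trial used your very protocol, so its values and groups contain the same bias. Expect a similar distribution, within sampling and grading variation. Unadjusted horizontal readings are the correct ones for this purpose, so measure as proposed and compare them directly with the published figures.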